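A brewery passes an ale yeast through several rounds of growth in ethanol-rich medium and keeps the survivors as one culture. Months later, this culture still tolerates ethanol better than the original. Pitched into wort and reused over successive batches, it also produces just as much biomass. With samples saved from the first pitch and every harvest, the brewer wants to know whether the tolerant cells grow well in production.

Equal biomass does not reveal which cells grew. An enriched culture can remain tolerant while carrying many ordinary cells, which may take over in wort. Find a heritable marker that separates tolerant isolates from the original yeast, such as DNA content or a copy-number change. Divide marked cells by total yeast cells in the first pitch and in each harvest, then compare the fractions. Credit growth only to the populations recovered. A falling share shows a disadvantage within that mixture. To judge growth alone, clone the cells, retest tolerance, and pitch them separately.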